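Can a signal pass its identity checks and still belong to something else? In water monitoring, isomers of a cyanobacterial toxin can match in mass, retention time and common fragments. They inflate the target's concentration unless the analyst selects fragments that distinguish them.

On blots of some stressed cells, an apparent piece of focal adhesion kinase has a credible size and binds the right antibody, yet is a separately made protein. Both sets of checks test only what the candidates have in common.

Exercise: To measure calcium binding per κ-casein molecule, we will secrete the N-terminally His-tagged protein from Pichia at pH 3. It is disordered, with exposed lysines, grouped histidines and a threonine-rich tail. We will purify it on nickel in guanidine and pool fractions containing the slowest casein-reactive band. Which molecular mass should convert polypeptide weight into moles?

Solution: The conversion presumes an identity, again drawn from properties that relatives can share. Here the rival to the expected species is a proteolytic fragment. Using the intact mass for it would undercount molecules and overstate calcium bound per molecule.

No mass can be chosen yet. O-mannosylation can lift truncated casein far above the intact chain's calculated position, and nickel can retain it without a tag, probably through native histidines. Compare tag and casein blots, ideally with tags at opposite ends, and Edman-sequence the band. Count residues from the observed start to the construct's end and multiply by 110 Da. Treat that as an upper bound until the C-terminus is confirmed.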